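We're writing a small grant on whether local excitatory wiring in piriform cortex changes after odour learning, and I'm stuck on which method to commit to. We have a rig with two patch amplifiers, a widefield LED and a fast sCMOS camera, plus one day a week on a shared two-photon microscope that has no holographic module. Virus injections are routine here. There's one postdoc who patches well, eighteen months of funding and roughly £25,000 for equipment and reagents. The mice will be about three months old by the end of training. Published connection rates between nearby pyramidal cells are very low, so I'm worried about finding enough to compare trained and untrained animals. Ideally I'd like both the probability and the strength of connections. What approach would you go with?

I'd patch one pyramidal cell and stimulate its neighbours individually with two-photon optogenetics. Ordinary galvo spiral scans work without holography, and testing 50 to 100 candidates per recording gives you both probability and strength. First confirm that the microscope can accommodate patching and custom scans.

Express soma-targeted ChroME or ChRmine in excitatory cells three to four weeks before recording, matching the opsin to your laser. Start with 10 to 15 µm spirals lasting 10 to 20 ms, calibrate spiking and spatial resolution in cell-attached recordings, and retest candidate connections 20 to 30 times. Use NMDG recovery for these adult slices.

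At 0.5% connectivity, 5,000 tests per group yield about 25 connections, enough to detect roughly a doubling but only large strength changes. Budget around 40 microscope days, use pseudotrained controls, and analyse blind, accounting for clustering by mouse. Allow about £10,000 for viruses and reagents, with the remainder for adapting the microscope.

On your own rig, use sparse ChR2 expression and LED stimulation, replacing calcium with strontium to measure quantal size. This is also your fallback if a three-month pilot fails, although it cannot give pairwise probability. Keep paired recordings for validation, since 1,000 tested directions might yield just five connections. If pilot yield is poor despite reliable spiking, try interleaving an ATP/GTP-free internal, since nucleotides spilled from the pipette may mask connections, though this is not established in piriform.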